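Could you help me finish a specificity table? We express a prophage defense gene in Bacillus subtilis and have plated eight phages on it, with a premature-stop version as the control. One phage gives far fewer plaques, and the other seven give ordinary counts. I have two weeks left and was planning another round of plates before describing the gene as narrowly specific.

Spend those weeks measuring how much all eight phages multiply in broth. Your large plating reduction already demonstrates protection. The other seven phages might produce fewer offspring while still making countable plaques, and more plates would repeat that blind spot.

1. Confirm that both strains grow equally fast under identical induction, then match their exponential-phase densities.
2. Pilot each phage, starting near one particle per thousand cells and three hours of shaking. Choose a harvest time with at least hundredfold control amplification, before the control levels off and inhibited phage catches up.
3. Run at least three biological replicates, each with an equally dosed cell-free tube.
4. Remove the bacteria and count phage on a single permissive host lacking the gene.
5. Divide each titer by the cell-free titer to obtain R. Report mean log10(R of stop control / R of defended strain) with its uncertainty.

An R above one but consistently below the control means partial defense and would broaden your table. Keep a plating column too, because broth's advantage is documented for only one enteric abortive-infection family and may not extend to Bacillus.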